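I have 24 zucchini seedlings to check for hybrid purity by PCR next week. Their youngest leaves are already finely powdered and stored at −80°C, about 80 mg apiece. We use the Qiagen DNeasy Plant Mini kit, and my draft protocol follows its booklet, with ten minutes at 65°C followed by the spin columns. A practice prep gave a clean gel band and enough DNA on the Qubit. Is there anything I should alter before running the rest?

Keep the ten-minute lysis at 65°C and run the protocol you have drafted.

Lysis temperature does deserve a second look when young squash or other eudicot crop leaves go through the CTAB-based Norgen Plant/Fungi kit. There, room-temperature lysis can recover considerably more DNA, perhaps because heating dissolves mucilage that hampers binding to the column. Your tissue fits that description, but DNeasy lyses with SDS. The advantage is not known to carry over to that chemistry. Evidence on unheated SDS lysis is thin, and skipping the heat could cost you DNA, so the manufacturer's temperature remains the right starting point.

Keep each powder frozen until you add the lysis buffer and RNase A, and vortex until no clumps remain. Invert the tubes two or three times during the heated incubation, then carry out the precipitation, filtration, binding, washes and elution as written. Measure every eluate on the Qubit and dilute it for PCR from its own reading. Your practice prep already meets your needs, so you can go ahead with the full set.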